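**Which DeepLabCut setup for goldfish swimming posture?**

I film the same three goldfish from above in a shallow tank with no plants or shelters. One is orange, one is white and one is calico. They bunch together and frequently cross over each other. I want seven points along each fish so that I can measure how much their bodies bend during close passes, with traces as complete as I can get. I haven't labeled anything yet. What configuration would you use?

**Best answer**

Most people would open a multi-animal project, but that tends to drop points exactly when fish cross. It has to group detections into bodies and link those bodies through time, and overlap disrupts both jobs. Labeling more frames is unlikely to close the gaps.

Since your fish look different, build their identities into the landmark names. Set `multianimal=False` and define 21 parts, from `orange_snout` through `calico_tailtip`, connecting only parts of the same fish. The network then predicts all 21 in every frame, with no assembly stage in which to lose them. Label all three fish, include lots of crossings, and add batches of roughly 200 frames until held-out accuracy plateaus.

Support for this approach is limited and comes mainly from mice, so test it on your footage. Hand-label some unseen crossings and some open swimming, pick a distance tolerance, and calculate the share of all your labels recovered with the correct fish and landmark. Also screen for jumps and implausible lengths, because a point that is always predicted is sometimes predicted badly.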